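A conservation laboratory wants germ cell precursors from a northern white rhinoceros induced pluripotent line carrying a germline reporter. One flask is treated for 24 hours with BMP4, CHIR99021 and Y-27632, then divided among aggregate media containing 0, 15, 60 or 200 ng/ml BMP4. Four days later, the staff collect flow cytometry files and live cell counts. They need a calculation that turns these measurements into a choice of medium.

Most people would first subtract the zero-dose percentage as background. To see why that fails, follow where positive events come from.

At aggregate dose d, the measured positive fraction is approximately

m(d) = b + p + e(d).

Here b is false-positive background, p is true induction with no BMP4 beyond preinduction, and e(d) is the effect of further BMP4, with e(0) = 0.

Subtracting m(0) leaves only e(d). It discards p, which can be large because every cell has received BMP4 and a WNT agonist. Gating against that sample similarly hides real positives. Moreover, e(d) can be negative and fall with dose, putting the maximum at zero even though specification requires BMP.

So obtain the gate and b from undifferentiated and reporter-free cells. For every dose, including a fully replicated zero, calculate

f(d) = m(d) − b

Y(d) = f(d) × live cells per aggregate.

Choose using both, then confirm SOX17, TFAP2C, POU5F1 and NANOS3 with diminished SOX2. Evidence for negative e(d) is narrow, so measure it afresh for each clone.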